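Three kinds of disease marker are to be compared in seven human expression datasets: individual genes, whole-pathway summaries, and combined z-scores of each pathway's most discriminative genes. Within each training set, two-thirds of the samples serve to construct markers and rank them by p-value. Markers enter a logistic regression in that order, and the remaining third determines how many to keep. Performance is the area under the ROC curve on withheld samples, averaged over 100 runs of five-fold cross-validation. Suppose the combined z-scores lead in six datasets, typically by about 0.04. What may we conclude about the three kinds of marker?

My first thought is that the combined z-scores get an extra chance to fit noise, because their genes are chosen for discrimination. Their training p-values will certainly be optimistic. But construction, ranking and the choice of marker number all happen inside the training set, so the withheld samples are untouched. Overfitting would tend to hurt the final AUC, and it can't explain the lead.

Next I wonder whether the shared procedure favours one kind of marker. Adding features in p-value order ignores redundancy, so the best individual genes may repeat the same information, and logistic regression can be unstable with correlated inputs. Yet pathways overlap, and their scores often reuse the same strong genes, so they face that problem too. Each marker type also gets its own model size, chosen on the inner validation samples, which avoids forcing any of them into an oversized model. To reverse the result, another classifier would have to help a rival by about 0.04 more than it helped the z-scores, across several datasets. I could imagine the gap narrowing, but nothing here points to such a consistent reversal.

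The ordering also makes sense. A whole-pathway summary dilutes responsive genes with unresponsive ones, and a single gene carries all its own noise. Averaging a selected subset eases both problems.

I would conclude that combined z-scores of each pathway's most discriminative genes are modestly better predictors than individual genes or whole-pathway summaries under this common, reasonable procedure, leading by about 0.04 AUC in six of seven datasets. The support comes from agreement across datasets, with the 100 runs serving to stabilise each estimate. This is a valid comparison of the markers as constructed. Whether pathway membership itself causes the advantage, and whether it carries over to new cohorts, are separate questions.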